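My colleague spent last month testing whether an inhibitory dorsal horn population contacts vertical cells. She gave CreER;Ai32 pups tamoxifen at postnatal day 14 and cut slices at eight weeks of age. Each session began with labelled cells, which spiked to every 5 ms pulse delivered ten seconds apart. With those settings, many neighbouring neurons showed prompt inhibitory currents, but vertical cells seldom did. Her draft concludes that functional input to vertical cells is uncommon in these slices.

Her conclusion is sound. Missing responses are misleading when the presynaptic neurons never fire, as can happen a week after tamoxifen, while Ai32 photocurrents are still tiny, or when pulses arrive faster than the cells can follow. Here, six weeks separated induction from recording, comfortably beyond the roughly three usually allowed. She also saw consistent spikes with the very stimulus used for mapping. She should report responding vertical cells as a proportion of those tested, include a confidence interval, and submit the result without repeating the experiment.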